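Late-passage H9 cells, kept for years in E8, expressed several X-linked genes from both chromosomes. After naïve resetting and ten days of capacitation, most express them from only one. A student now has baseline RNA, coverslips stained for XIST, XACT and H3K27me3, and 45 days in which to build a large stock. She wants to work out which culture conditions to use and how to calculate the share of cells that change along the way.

Begin with how each signal arises. XIST RNA spreads over the silenced X and brings in the machinery that deposits H3K27me3, producing two overlapping domains. Erosion removes both. XACT is transcribed from active and eroded chromosomes, but also from some that were just inactivated. Biallelic XACT therefore occurs in both states and cannot separate them alone. This gives:

Eroded fraction = nuclei lacking both domains and showing biallelic XACT ÷ all scorable nuclei.

Ordinary expansion does not reverse erosion, so the final fraction reflects the starting fraction plus whatever accumulates. The student controls that accumulation through medium and time.

Her line's history suggests avoiding E8 and maintaining Wnt inhibition with XAF (XAV939, Activin A and FGF2). However, erosion after years says little about its speed. XAF erodes cells faster and may leave almost no XIST by her deadline, whereas E8 should preserve much of it.

She should therefore freeze a reserve, expand in E8 and stop as soon as possible. The mechanism is unknown and the evidence slim, so she should calculate the fraction at baseline, around day 21 and at collection.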